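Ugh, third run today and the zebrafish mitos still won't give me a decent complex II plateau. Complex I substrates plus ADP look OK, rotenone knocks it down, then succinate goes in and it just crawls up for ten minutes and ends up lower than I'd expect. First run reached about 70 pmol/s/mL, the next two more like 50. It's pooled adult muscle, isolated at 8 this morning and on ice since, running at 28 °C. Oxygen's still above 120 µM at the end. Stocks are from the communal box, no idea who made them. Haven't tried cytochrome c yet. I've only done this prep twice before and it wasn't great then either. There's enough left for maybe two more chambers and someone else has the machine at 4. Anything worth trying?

Yes, try adding rotenone and succinate first. That slow crawl looks like complex II recovering from oxaloacetate inhibition, which builds up when malate and ADP go in beforehand. A poor succinate stock is my next suspect, and an ageing prep probably explains the drop from 70 to 50. Your oxygen is fine.

If you can spare fifteen minutes, make fresh 1 M disodium succinate (270 mg of the hexahydrate made up to 1 mL) and check that it's near pH 7. Otherwise, borrow some from someone whose runs are working.

In the first chamber, leave out all the complex I substrates. Add 0.5 µM rotenone, mitochondria and 10 mM succinate, wait about five minutes, then add 2.5 mM ADP. Once it levels off, add 10 µM cytochrome c. A jump of more than about 15% suggests outer membrane damage. Then add another dose of ADP, ideally from a different stock, to check that it wasn't limiting.

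If that gives a prompt, higher plateau, use the last chamber for your usual sequence with the same new succinate. If the crawl returns, it's the sequence, and if it doesn't, it was the communal stock. Should the crawl return, add 10 mM glutamate if it isn't already there, as it helps clear oxaloacetate. If time is tight, run both chambers together, and leave twenty minutes for ethanol washes because rotenone sticks.

If both stay low, call it a day and blame the prep. Next time, homogenise gently, keep everything cold, include 0.1 to 0.5% fatty acid free BSA in the isolation buffer and run within three or four hours. For the combined protocol, use glutamate with only 0.5 mM malate, or just give complex II its own chamber. If your mix includes α-ketoglutarate, try leaving it out, as it may keep oxaloacetate high even after rotenone.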